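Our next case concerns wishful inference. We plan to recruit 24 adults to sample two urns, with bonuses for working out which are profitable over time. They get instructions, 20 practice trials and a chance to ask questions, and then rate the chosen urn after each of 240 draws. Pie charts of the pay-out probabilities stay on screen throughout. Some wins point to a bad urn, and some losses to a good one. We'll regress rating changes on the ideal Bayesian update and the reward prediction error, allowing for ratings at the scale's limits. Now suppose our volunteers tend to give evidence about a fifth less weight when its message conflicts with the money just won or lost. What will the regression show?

We can start by sorting the draws into two kinds. When a win points to a good urn, or a loss to a bad one, money and message agree, and the evidence gets its full weight. When they conflict, it gets about four fifths. Evidence that would move a rating up ten points after a win moves it up only eight after a loss. Likewise, evidence that would move it down ten after a loss moves it down only eight after a win.

If the two kinds are about equally common, we can describe all four cases as a nine-point move in the direction of the evidence, plus a one-point nudge in the direction of the money. The Bayesian regressor will capture the first part and the prediction error the second. We can separate them because wins and losses each sometimes carry good news and sometimes bad.

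We might wonder whether volunteers could produce that nudge by misunderstanding the task and simply rating up after wins and down after losses. But they have had instructions, practice and a chance to ask questions, the probabilities are always visible, and their bonuses reward correct inference, so widespread confusion is unlikely. It would also look quite different. Someone following the money would move the wrong way on conflicting draws and have a Bayesian coefficient near zero, standing out in their own regression. Our volunteers move the right way, only a little less far. With 240 draws each, we can readily tell these patterns apart.

We should therefore see a strong positive effect of the Bayesian update, at roughly nine tenths of the weight given to agreeing evidence, together with a much smaller positive effect of reward prediction error. Ratings will mostly follow the evidence, with a slight pull toward the money just won or lost.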